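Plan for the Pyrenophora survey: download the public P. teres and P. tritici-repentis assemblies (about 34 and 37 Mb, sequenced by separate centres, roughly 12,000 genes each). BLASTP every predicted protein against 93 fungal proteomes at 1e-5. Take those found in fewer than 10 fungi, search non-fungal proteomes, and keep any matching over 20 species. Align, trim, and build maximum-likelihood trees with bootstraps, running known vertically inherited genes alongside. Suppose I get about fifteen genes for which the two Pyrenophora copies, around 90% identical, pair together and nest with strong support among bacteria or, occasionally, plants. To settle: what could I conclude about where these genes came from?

A gene that is rare in fungi yet nests firmly within bacteria suggests horizontal transfer, although stray bacterial DNA in an assembly would give the same placement. For contamination to explain these trees, separate centres would have had to pick up closely related contaminants contributing the same fifteen or so genes. A shared reagent contaminant should also give nearly identical sequences. These copies pair together and differ by about 10%, as expected of orthologues diverging in two related fungi, so contamination is not a credible explanation.

Vertical inheritance would require many independent losses across fungi and would still not explain well-supported nesting inside a distant group. The vertically inherited controls check that the pipeline recovers ordinary fungal relationships. Nesting also gives the direction, with the surrounding group as the donor, while the pairing points to one acquisition per gene.

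I could conclude that these genes were most likely acquired horizontally, mainly from bacteria and occasionally from plants, by an ancestor of both species before P. teres and P. tritici-repentis diverged.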